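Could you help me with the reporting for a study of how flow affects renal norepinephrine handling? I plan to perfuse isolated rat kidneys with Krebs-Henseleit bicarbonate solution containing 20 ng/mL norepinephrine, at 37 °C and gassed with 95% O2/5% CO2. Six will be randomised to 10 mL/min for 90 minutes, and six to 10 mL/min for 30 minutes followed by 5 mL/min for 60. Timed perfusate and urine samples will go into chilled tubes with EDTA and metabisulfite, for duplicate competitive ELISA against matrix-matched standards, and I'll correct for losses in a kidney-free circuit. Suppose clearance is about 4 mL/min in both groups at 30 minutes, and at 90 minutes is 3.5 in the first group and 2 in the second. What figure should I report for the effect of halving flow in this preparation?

Interpreting clearance against flow usually assumes a kidney like one in the body, with haemoglobin providing a large oxygen reserve. Yours has only dissolved oxygen, roughly 0.9 µmol/mL, so delivery falls from about 9 to 4.5 µmol/min. The lower figure is near a rat kidney's demand, and lower pressure may also reduce filtration. Both could contribute appreciably to the fall in clearance. However, they are consequences of halving flow in this preparation, so they belong in the effect you asked about, although they limit extrapolation to living animals.

A simple before-and-after comparison also assumes a stable organ, which a buffer-perfused kidney is not. Your constant-flow group measures that drift: clearance falls by 0.5 mL/min, a quarter of the 2 mL/min fall in the reduced-flow group, and this needs subtracting. Norepinephrine oxidation in warm, oxygenated buffer could also mimic clearance, but your preserved samples and kidney-free correction, applied at each flow, should leave little error from that.

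Report that halving flow reduced clearance by about 1.5 mL/min relative to time-matched controls, calculated as (4 − 2) − (4 − 3.5). That is about 43% below the control value of 3.5 mL/min at 90 minutes. Give the confidence interval from the individual kidneys' changes, and describe it as the overall effect of 60 minutes at half flow in buffer-perfused kidneys.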